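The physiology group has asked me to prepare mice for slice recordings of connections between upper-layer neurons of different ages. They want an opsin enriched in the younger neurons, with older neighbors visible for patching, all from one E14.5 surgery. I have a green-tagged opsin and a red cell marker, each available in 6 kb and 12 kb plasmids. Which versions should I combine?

I want the 12 kb opsin with the 6 kb marker. Dilution would suggest the reverse, but large DNA seems to stay near the ventricle, entering progenitors of later-born, superficial neurons. Small DNA also reaches older cells destined to lie deeper, giving us red-only targets.

I will check supercoiling on an uncut gel, then mix 2 µg/µL opsin with 1 µg/µL marker for equal molarity. Support is limited and the cohorts will overlap heavily, so before anyone records, I will compare both groups' distances from the pia within each pilot brain.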